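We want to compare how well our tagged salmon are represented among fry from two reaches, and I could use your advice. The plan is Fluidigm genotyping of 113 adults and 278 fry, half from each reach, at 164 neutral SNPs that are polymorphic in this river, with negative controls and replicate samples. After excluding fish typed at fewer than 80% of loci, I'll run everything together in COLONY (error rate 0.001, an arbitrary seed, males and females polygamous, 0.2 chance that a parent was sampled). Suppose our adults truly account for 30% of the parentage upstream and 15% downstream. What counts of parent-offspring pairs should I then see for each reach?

You should see about 83 pairs upstream and 42 downstream. Each reach's 139 fry have 278 parental links, of which your adults supply 30% and 15%, so a fry with both parents sampled counts twice. Expect sampling noise of roughly 6–8 pairs (one standard deviation), more if fry cluster in families, and some loss from excluded fish.

Could COLONY's random search give different counts with another seed? That would require competing assignments with similar likelihoods. With 164 polymorphic SNPs and few errors, true parents match almost everywhere, while unrelated adults typically mismatch at several loci or more. The seed should move only the odd borderline pair, so the roughly twofold upstream excess holds.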